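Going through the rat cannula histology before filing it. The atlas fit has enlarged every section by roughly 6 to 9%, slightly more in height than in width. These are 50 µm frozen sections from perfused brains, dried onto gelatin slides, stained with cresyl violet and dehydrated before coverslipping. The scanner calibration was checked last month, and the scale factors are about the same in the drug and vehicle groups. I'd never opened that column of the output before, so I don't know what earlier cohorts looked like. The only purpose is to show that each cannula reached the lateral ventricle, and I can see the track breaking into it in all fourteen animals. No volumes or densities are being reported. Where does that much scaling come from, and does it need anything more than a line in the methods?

That is ordinary tissue shrinkage, and a line in the methods is enough. Fixation, sucrose, drying and dehydration can all contribute, so the software enlarges the sections to fit. The extra in height is probably slight compression from cutting. None of it affects whether a track enters the ventricle, which you can see directly.

You could write: "Sections were scaled by approximately 6 to 9% during atlas registration, consistent with processing shrinkage and similarly in both groups. Cannula entry into the lateral ventricle was confirmed in cresyl violet sections in all 14 rats."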